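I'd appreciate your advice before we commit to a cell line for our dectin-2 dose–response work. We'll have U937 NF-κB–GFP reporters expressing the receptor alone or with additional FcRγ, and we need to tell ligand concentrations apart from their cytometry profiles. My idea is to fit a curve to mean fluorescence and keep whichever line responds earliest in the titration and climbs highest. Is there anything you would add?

That rule would select the FcRγ line, which is worse at your task. It does respond to less ligand and reach a higher plateau, but its unstimulated cells are bright and its output is noisy. It retains only a little over half the information about dose, a loss that curves through the means conceal.

Make channel capacity the deciding measurement instead. For each line, gather some 100,000 events spread over a blank and eight or nine ligand concentrations. Sort the GFP values into bins and tabulate them by dose. Using the entropy H = −Σp log₂p, compute H(dose) + H(GFP) − H(dose, GFP), then reweight the dose probabilities to make this as large as possible. The result is capacity in bits.

Next, redo the calculation on random draws of several sizes N and regress the answers on 1/N. The intercept corrects for sampling bias, and it should be near zero when you randomize the dose assignments.

Use your fitted curves to set the concentration range, and commit to the line with the higher corrected capacity.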